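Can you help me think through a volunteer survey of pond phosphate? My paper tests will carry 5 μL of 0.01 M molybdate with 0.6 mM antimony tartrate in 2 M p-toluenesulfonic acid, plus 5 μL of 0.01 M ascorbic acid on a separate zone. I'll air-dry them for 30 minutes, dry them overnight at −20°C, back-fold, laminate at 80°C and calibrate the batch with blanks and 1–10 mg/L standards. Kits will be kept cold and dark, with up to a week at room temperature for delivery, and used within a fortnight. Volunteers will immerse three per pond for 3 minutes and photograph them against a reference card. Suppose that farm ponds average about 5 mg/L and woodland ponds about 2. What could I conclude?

The week at room temperature catches my eye, because ascorbic acid can oxidise and molybdate can turn blue prematurely. However, your reagents are dry, on separate zones, laminated and kept dark, which slows both processes, and the ascorbic acid is in large excess over phosphate. Any modest drift over that time would also affect farm and woodland kits alike, so it would not plausibly create a 2.5-fold difference.

Both averages sit within your calibration range. Given enough ponds, with each triplicate averaged as one observation, you could conclude that the farm ponds contain more reactive phosphate, by roughly 3 mg/L. That fits agricultural inputs, although the survey itself shows an association with land use.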